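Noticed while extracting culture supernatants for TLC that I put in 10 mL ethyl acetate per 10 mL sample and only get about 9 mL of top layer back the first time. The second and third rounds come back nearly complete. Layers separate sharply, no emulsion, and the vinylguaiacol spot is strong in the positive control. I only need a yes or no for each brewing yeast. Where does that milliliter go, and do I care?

It dissolves in the aqueous layer, and for a yes or no you don't need to care. Water takes up about 8 g of ethyl acetate per 100 mL at room temperature, which is close to 1 mL in your 10 mL sample. After the first round the water is saturated, so later rounds come back nearly complete. Vinylguaiacol strongly favors the organic layer, and three extractions will recover nearly all of it.

Carry on as you are. A single extraction is probably enough for this screen, if you want to save time. A few things matter more for trustworthy calls:

1. Give every strain the same ferulic acid dose, typically 100 mg/L, and the same incubation time. Confirm that each grew, since poor growth can look like a negative.
2. Run uninoculated medium with ferulic acid, plus a known negative yeast if you have one, because heating the medium can produce a little vinylguaiacol.
3. Concentrate the extracts gently to the same volume, and don't leave them under gas or vacuum once dry, as vinylguaiacol is somewhat volatile.
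4. Put the positive control on every plate and co-spot it with anything faint or doubtful.

Retest borderline strains after a longer incubation. A clove smell in the culture is useful supporting evidence for a positive.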